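In immunofluorescence of Arabidopsis sections embedded in LR White resin, LM and JIM antibodies bind less consistently when the wash buffer contains 500 mM NaCl. These rat antibodies detect plant cell wall glycans and are often used alongside mouse CCRC antibodies, whose protocols commonly call for that much salt. If you use the CCRC buffer for the whole panel, you risk mistaking unreliable labeling for a difference in the wall. Good CCRC labeling does not validate the buffer for the other antibodies.

Salt is the likely cause, although variation between runs or antibody lots isn't excluded. It may weaken the primary antibody's binding to its glycan, or it may impair the anti-rat secondary. The size of the effect and which individual antibodies are affected aren't established.

A workable recipe for LM and JIM antibodies is 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl (5.84 g/L). Use it for the washes and for diluting the anti-rat secondary. It gives interpretable labeling with LM10, LM11, JIM5 and JIM7, though how much it improves consistency isn't established. CCRC antibodies can stay in their usual buffer on separate slides. Keep each antibody's buffer constant across the samples you compare.

Before trusting LM or JIM labeling obtained in high salt, label about three slides of adjacent sections from known positive tissue at each of 100 and 500 mM NaCl (29.2 g/L). Hold antibody lots, dilutions, times and exposure constant. Include controls without primary antibody in both buffers, because lower salt may raise background. Repeat on another day, since one run can miss an intermittent failure.

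- If specific signal is stronger or more consistent at 100 mM, switch and repeat the earlier labeling.
- If both buffers work well each time, keep your buffer for that antibody.
- If both work poorly, check the primary, the secondary and the tissue preparation.

Faint labeling can also be real. If a mutant is repeatedly faint at 100 mM while wild type processed alongside it is bright, conclude that the mutant has fewer accessible binding sites. The sites may be scarce or masked, or the walls thinner. CCRC antibodies against the same polymer may still label it, because they can recognize different features.

Whether the problem extends to other plants, other section types, related rat antibodies such as the MAC series, immunogold labeling or ELISA isn't established. In those cases, run the same comparison whenever your buffer is near 500 mM NaCl. If your protocol already works in ordinary phosphate- or Tris-buffered saline, which contains about 140–150 mM NaCl, keep it.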